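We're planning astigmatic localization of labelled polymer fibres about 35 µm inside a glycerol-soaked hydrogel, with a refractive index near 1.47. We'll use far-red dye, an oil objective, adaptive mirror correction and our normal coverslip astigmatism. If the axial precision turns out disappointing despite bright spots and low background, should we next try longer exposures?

Look first at the distance between where you tuned the height signal and where you'll use it. Even nearly matched media accumulate aberration, and the part left after correction can make shape respond feebly to position.

In tissue, higher-order spherical aberration does this to astigmatic spots, and I'd suspect it in your gel. Heights would bunch near focus and be poorly resolved. Extra photons would leave that shallow response unchanged.

Check by stepping the stage and comparing the slope of width difference against z with your coverslip curve, allowing for focal shift. If it is shallower, apply more astigmatism at depth. Simulate the point spread function at 35 µm with your gel's index, leaving in the modes the mirror cannot correct. Pick the amplitude that reproduces the coverslip curve, add it after correction, and repeat the steps, which should now give the original slope.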